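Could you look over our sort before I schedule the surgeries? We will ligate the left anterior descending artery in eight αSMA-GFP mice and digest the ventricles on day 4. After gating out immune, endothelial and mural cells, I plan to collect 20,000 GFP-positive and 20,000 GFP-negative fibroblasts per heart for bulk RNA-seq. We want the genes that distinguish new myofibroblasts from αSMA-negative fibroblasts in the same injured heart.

Define your day 4 groups with an αSMA antibody. This early, expect about nine in ten green cells to contain αSMA, but only about one in five αSMA-positive cells to be green. If half your fibroblasts express the protein, nearly half your GFP-negative tube would be myofibroblasts, however tightly you gate.

Reporter lag is the likely cause, though the evidence is limited to one line. Confirm the mismatch by co-staining GFP and αSMA in day 4 pilot hearts, with injured nontransgenic, uninjured and fluorescence-minus-one controls.

For the sort, apply a fixable viability dye and your surface antibodies. Fix and permeabilize under RNA-preserving conditions, then stain αSMA with RNase inhibitors present. Collect antibody-positive fibroblasts, and use those negative for both antibody and GFP as the comparator. This workflow needs its own RNA quality trial, along with fixation-compatible extraction and library kits. Check αSMA protein and Acta2 RNA in both fractions before sequencing.

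If you prefer live cells, validate day 10, when agreement should exceed 90% in both directions. You would then be studying more mature myofibroblasts.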